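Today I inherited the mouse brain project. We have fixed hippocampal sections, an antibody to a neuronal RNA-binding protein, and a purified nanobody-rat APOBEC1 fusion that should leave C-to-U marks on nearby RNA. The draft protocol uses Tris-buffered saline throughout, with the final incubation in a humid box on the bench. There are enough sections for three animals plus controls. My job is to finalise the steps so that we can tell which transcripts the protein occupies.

I need the enzyme idle while it finds the antibody and active afterwards. The draft probably leaves it idle throughout, because this purified fusion can lose detectable activity at half the salt in saline, or simply at 25 °C.

So I will bind and wash in PBS on ice, trying doses around 1 µg/mL. Next come two cold rinses in 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and RNase inhibitor. I must drain the slides well, as leftover saline could dominate a small droplet. They will spend the night in fresh low-salt buffer at 37 °C.

How sure am I of those limits? They come from a single construct, and other groups' results vary. Before using tissue, I will incubate 1.2 µM fusion with 0.1 µM test RNA for 16 hours at 37 °C in 20, 50, 75 and 150 mM NaCl. Roughly one-quarter editing at the lowest salt would satisfy me.

Background will be considerable. I will require clusters in all three animals, remove buffer-only clusters, and compare motif enrichment with sections given no primary antibody.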